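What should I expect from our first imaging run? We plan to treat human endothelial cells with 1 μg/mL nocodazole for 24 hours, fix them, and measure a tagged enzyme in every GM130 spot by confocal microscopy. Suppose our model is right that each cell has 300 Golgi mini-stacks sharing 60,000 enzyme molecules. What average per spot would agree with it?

Your model describes units, while your instrument reports whatever it can tell apart. When some units travel together, there are fewer observations and each is larger. Physiologists meet this at overactive fly synapses, where supposedly single-vesicle signals are inflated, probably by simultaneous release of several vesicles.

Your equivalent is two stacks in one spot. With all stacks separate, you would get 200 molecules per spot. With half the spots paired, you would get 200 spots averaging 300 molecules, and might reject a correct model.

That much pairing can persist after your treatment, although it isn't seen consistently across labs, so test for it. In deconvolved images, look for lengths near 0.6 and 1.2 μm, with the longer objects about twice as bright, and confirm some by electron microscopy. Score one stack per 0.6 μm, rounding to at least one per object. Divide summed molecules by summed stacks, and compare that figure with your predicted 200.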